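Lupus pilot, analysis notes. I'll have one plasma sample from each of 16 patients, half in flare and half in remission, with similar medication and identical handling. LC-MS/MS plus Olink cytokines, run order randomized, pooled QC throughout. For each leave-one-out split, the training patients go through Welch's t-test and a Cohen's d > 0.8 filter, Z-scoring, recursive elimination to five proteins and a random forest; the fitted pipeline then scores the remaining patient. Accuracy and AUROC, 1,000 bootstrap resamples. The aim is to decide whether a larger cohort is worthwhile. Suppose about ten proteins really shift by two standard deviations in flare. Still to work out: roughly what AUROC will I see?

Let's start with one real protein. A shift of two standard deviations gives an AUROC of about 0.92 by itself. With seven or eight patients per group, its expected t statistic is near 3.9.

Now we add the competition. If we measure roughly a thousand proteins, well over a hundred null ones will pass d > 0.8, but only about two will reach that t value, against about five of our ten real ones. Elimination is noisy, so we might finish with three real proteins and two impostors. That is enough for a useful forest, although correlation among the real markers will limit their combined gain. Several thousand proteins would cost us somewhat more.

Does training on 15 of 16 flatter us? It would if the held-out patient influenced selection, but filtering, scaling and elimination all happen inside each split, and everyone contributes just one sample. Holding out more patients would mainly handicap the model. If anything, leave-one-out is slightly pessimistic here, because the held-out patient's class is always the training minority. That nudge is small against this signal.

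What remains is imprecision. We have only 64 flare-remission pairs, so one badly ranked patient can cost about 0.1, and bootstrapping fixed predictions misses the variability from refitting.

We should expect an AUROC of roughly 0.9, with individual pilots commonly landing between 0.75 and 1.0, and about 13 or 14 patients classified correctly. That would justify a larger cohort, even though the five chosen proteins will vary between splits.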